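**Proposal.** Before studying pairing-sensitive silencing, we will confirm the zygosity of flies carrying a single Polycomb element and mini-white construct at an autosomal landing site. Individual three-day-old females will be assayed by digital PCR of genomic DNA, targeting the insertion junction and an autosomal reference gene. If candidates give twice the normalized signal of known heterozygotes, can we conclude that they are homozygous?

**Review.** This fixes an expected number in advance, which can bias a conclusion whenever that number is really uncertain. Telling the forensic program MaSTR to assume a surplus DNA contributor can falsely support someone's inclusion, probably through added chance matches. Expecting doubled eye pigment is also unsafe, because mini-white alone can greatly exceed it at some sites, masking silencing.

Your assay, however, counts DNA, so there is no uncertain step between copy number and pigment. A homozygote has two junctions per diploid genome and a heterozygote has one, however strongly the reporter is expressed. A doubled signal would establish homozygosity, and you can proceed as written.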